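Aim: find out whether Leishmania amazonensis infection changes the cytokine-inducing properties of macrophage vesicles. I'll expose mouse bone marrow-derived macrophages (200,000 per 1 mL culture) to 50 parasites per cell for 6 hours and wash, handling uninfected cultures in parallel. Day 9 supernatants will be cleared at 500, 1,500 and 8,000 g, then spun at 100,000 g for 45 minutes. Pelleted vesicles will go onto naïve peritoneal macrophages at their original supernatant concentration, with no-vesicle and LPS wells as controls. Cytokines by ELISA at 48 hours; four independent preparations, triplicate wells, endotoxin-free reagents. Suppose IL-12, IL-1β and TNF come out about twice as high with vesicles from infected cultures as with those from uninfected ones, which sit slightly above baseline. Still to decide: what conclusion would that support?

Let's follow the material from the culture. Washing removes most free parasites, and vesicles then accumulate, with some taken back up. The clearing spins remove cells, remaining parasites and large debris, along with some large vesicles. At 100,000 g we collect small vesicles and leave most soluble protein behind.

Could we be carrying cytokines through to the ELISA? If roughly 1–5% of the liquid stays with the pellet, we dilute it twentyfold to a hundredfold on restoring the volume. The donors would need to secrete large amounts of all three cytokines, which is unlikely with such a weakly activating parasite.

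Could parasite material pellet too? Some could, but amastigotes live inside host vacuoles, and parasite cargo exported in macrophage vesicles is part of the effect we want. We simply can't assign the activity to host molecules.

Then we dose by original volume, so differences in cell survival and vesicle release reach the recipients. Roughly twice as many vesicles could give twice the cytokine, and that is plausible. However, this dosing deliberately compares what each culture yields, so unequal numbers would be one explanation for a real difference. They only limit claims about potency per vesicle.

We can conclude that infected cultures yield a vesicle fraction with greater pro-inflammatory activity, inducing about twice the IL-12, IL-1β and TNF in naïve macrophages per volume of supernatant. To learn whether that reflects more vesicles, altered cargo or both, we would next count particles and compare dose responses at matched numbers.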